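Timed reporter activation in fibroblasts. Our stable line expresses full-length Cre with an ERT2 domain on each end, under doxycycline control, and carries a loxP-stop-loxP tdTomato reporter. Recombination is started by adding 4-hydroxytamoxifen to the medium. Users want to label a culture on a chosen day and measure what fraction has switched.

Flanking Cre becomes a concern when light must cut off each anchor separately, since one cut leaves it tethered. Here, ligand binding sends the intact protein into the nucleus, so keep the existing construct.

1. Induce with doxycycline, so that the fusion is present when the ligand arrives.
2. Add 4-hydroxytamoxifen at the line's usual dose, which acts on both ERT2 domains.
3. Include uninduced wells and induced, vehicle-treated wells to measure baseline and leak.
4. Count tdTomato-positive cells several days later, because the reporter needs time to accumulate.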